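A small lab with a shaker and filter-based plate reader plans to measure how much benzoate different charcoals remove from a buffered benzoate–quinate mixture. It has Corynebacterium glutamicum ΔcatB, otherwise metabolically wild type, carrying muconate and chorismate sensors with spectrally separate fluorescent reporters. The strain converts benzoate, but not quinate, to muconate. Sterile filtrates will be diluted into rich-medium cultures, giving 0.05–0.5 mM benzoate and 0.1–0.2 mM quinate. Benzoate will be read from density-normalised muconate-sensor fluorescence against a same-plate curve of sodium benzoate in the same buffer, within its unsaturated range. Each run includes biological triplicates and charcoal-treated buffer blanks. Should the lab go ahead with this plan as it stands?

The basic readout is sensible, because deleting catB lets muconate accumulate from benzoate and you are staying within the sensor's unsaturated range. Sterile filtration removes charcoal particles that would disturb the optics, and your charcoal-treated blanks should reveal fluorescent leachates. Buffering and dilution limit pH differences. At these concentrations neither compound should change growth much in rich medium, and density normalisation covers small changes. Spectrally separate reporters should also be manageable with suitable filters.

Your samples, however, contain quinate, while your standards and blanks do not. The fact that quinate cannot become muconate rules out one false signal, but does not show that the response to benzoate is the same in its presence. This strain still metabolises quinate, through intermediates that feed both chorismate synthesis and the protocatechuate branch of aromatic degradation. Quinate could therefore switch on the second reporter and alter aromatic uptake or catabolic regulation in the very cells doing your measurement. Any resulting change in muconate accumulation or reporter production would survive both spectral separation and density normalisation.

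The effect may be small, since C. glutamicum readily uses substrates together and 0.1–0.2 mM is little carbon. But regulation can respond at such concentrations, and at the bottom of your range quinate exceeds benzoate two- to fourfold. Its size and direction here are guesses on my part, and none of your controls would expose it. It also need not cancel between treated and untreated mixtures, because charcoal changes the ratio of the two compounds, with the best benzoate adsorbers potentially the most affected.

I would change the calibration before going ahead, since a benzoate-only curve risks scoring an effect of quinate as a difference in benzoate removal. On the first plate, run the curve with 0, 0.1 and 0.2 mM quinate. If all three coincide, continue as planned, and if only the two quinate curves agree, include 0.15 mM quinate in your routine standards. If those two differ, their spread sets how finely you can distinguish the charcoals.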